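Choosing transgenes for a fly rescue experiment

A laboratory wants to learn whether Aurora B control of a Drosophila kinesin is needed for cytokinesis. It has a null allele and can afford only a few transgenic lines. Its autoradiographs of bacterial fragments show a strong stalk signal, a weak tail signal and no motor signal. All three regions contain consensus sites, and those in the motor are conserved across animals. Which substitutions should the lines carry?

Test short fragments nested around the motor sites before choosing any lines, and include conserved sites from every region that labels. The reason follows from what produces a band.

Approximately, signal = background + c × n × a × p, where c is the detector response, n is moles of substrate, a is the fraction with the site accessible, and p is the phosphate added per accessible molecule during the assay.

Subtracting background and dividing by n leaves a quantity proportional to a × p. A blank can thus mean that the sequence is a poor substrate, or that misfolding has pushed a toward zero. Equal loading cannot separate these explanations. Neither can labeling by another kinase, which may reach other residues. New boundaries can change a while preserving the local sequence, so a shorter piece may label efficiently. How often it does is not established, and it must be tried.

The expression also contains no term for biological importance. A bright stalk cannot count against the motor, and stalk mutants alone might rescue well while the important site goes untested.

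The procedure follows from this.

1. Locate predicted clusters and score their conservation.
2. Cover each cluster in or near the motor with about 200 residues and with an inner piece of about 120. Favor cuts in loops, retain flanking sequence, and record solubility.
3. Assay with Aurora B and INCENP, including inactive-kinase, tag-alone and substrate-free reactions.
4. Calculate (signal − background)/n. Accept a region when any piece labels reproducibly and requires active kinase.
5. Redesign negatives, abandoning them tentatively only after short, soluble pieces fail. A missing distant docking site could still explain failure.
6. Assign residues by alanine substitution or mass spectrometry. Seek them in native kinesin, because truncation can raise a above its natural value.
7. Build alanine and glutamate lines for the conserved sites, and compare rescue with wild-type and no-transgene controls.

If neither substitution rescues, a need for phosphate turnover and structural damage both remain possible.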